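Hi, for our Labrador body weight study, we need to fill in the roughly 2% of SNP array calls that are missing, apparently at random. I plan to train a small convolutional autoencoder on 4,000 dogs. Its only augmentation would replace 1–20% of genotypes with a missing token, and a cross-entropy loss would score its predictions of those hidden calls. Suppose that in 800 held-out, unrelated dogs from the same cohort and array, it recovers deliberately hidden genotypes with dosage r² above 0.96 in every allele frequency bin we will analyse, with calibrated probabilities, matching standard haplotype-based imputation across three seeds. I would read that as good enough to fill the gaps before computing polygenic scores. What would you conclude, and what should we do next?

The question is whether recovering deliberately hidden genotypes is a fair stand-in for filling the real gaps. It would fail if real calls dropped out because of their genotype, as when one allele disrupts a probe, since masking successful calls cannot reproduce that. However, the missingness appears random, and random masking of 1–20% covers the observed 2%. Undetected nonrandom dropout remains possible, but nothing stated points to it.

The augmentation could also teach the network something biologically false. Here it only hides calls, without swapping alleles or reordering markers, so the linkage between neighbouring SNPs stays intact. The training task is the same as the intended use.

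Accuracy might instead be inflated by memorised families or by always guessing the common genotype. The 800 test dogs are held out and unrelated, which answers the first worry. Guessing would give dosage r² near zero, whereas it exceeds 0.96 in every relevant frequency bin. Three seeds make a lucky fit unlikely, and using the same cohort and array leaves no transfer between populations to defend. Dog breeds are known to have long shared haplotypes, so such accuracy is plausible, and the standard method reaches it too.

The remaining possibility is that small errors matter once summed into a body weight score. With 2% of calls missing and under 4% of their variance unexplained, the lost information is roughly 0.08% of genotype variance. Linkage and uneven effect sizes could shift the corresponding figure for the score, but even a heavily weighted marker imputed poorly would still be directly observed in about 98% of dogs. A causal variant poorly tagged by the array would limit the score whichever way the gaps were filled.

None of these objections survives, and the stated results would justify high confidence that the model is good enough for this cohort, on a par with standard imputation. The next step is to keep the observed calls, fill the gaps with the model's expected dosages and compute the polygenic scores. No further validation is needed.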